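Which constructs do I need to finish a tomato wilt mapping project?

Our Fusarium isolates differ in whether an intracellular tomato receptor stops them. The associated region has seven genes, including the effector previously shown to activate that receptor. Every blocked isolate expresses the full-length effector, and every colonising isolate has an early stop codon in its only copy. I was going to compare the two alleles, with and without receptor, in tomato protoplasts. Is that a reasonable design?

It is, and the stop codon is the reason. A validated effector sits in your mapped region, and its disruption tracks colonisation throughout the collection.

Simple pairings become misleading when colonising isolates retain an intact, expressed effector, typically encoded somewhere else. Mapping cannot see that shared gene and may land on a suppressor instead. Finding it takes receptor, effector and candidate together, with reduced death as the readout. Your colonisers have lost the full-length effector, so there is no unexplained escape to justify that larger screen.

Clone both alleles without the signal peptide. Transfect receptor alone, each allele alone, and receptor with each allele, alongside a reporter-only control. Use the same amount of viability reporter throughout and equalise total DNA with neutral plasmid. If the receptor kills by itself, reduce its dose.

Compare signals within each protoplast batch and repeat on independent batches. If only the full-length allele causes death, and only when the receptor is present, report that the colonising isolates escape through loss of recognition.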